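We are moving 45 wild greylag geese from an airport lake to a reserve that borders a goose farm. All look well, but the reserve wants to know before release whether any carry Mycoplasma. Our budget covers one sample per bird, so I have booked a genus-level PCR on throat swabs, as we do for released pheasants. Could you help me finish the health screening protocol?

Throat swabbing is routine for pheasants, but here it could clear a group that contains many carriers. Goose mycoplasmas favour the cloaca and reproductive tract, in healthy wild birds as well as farm stock, and even a broad PCR detects only what reaches the swab.

Spend your one sample on the cloaca. Ease a sterile synthetic swab 1–2 cm into the vent and turn it against the lining. Keep it cool in PCR-compatible medium and freeze it that day at −20 °C or below. Ask for an internal amplification control in the genus 16S PCR, since faeces can inhibit it.

Have positives tested for M. anserisalpingitidis first, then M. anseris, M. anatis and M. cloacale, and have unidentified products sequenced.

The evidence for this site preference is thin in greylags, and comes mostly from dead birds. If you can afford a few extra tests, swab both sites in some geese and compare how many are positive at only one. Tell the reserve that finding DNA establishes neither illness nor spread to the farm.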